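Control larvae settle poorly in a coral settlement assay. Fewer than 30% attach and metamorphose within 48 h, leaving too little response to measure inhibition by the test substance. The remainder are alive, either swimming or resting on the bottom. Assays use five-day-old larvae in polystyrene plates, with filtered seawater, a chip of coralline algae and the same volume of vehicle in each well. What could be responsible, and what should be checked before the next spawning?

The likeliest cause is a weak settlement cue, since coralline algae differ greatly between species and lose activity when damaged. Use fresh, healthy chips about 5 mm across, living side up, from a known inducer such as Titanoderma or Porolithon for Acropora.

Next is larval competence, which varies with species, batch and temperature. Five days may be too early, so test a few larvae daily and begin when about 70% settle. The vehicle could also inhibit settlement without killing, and its presence in every well would hide that. Keep it at or below 0.01% and include a solvent-free control. Finally, new plastic, evaporation or decaying chips can spoil the water, so presoak the plates and use about ten larvae per 10 mL at rearing temperature.

Before spawning, source two or three algae and run mock plates for 48 hours, checking salinity, oxygen and chip colour. Larvae from a brooding species allow a rehearsal.

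With the first larvae, compare the algae with and without vehicle, adding some glass dishes, and repeat two days later. Improvement with one alga implicates the cue, with age competence, without vehicle the solvent, and in glass the plates. Keep an ethanolic extract of coralline algae, dried onto the wells, as a fallback. If nothing induces settlement, try a batch from different parents.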